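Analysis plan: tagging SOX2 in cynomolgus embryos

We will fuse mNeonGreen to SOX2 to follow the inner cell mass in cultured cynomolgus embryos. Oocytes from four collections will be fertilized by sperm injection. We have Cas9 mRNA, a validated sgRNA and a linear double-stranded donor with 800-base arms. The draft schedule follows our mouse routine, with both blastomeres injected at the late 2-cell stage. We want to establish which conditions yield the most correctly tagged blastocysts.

The schedule will change to zygote injection. The mouse 2-cell advantage does not appear to carry over to cynomolgus embryos, where knock-in falls sharply at two cells and further at four, even though genome activation is closer.

From six hours after sperm injection, we will check for two pronuclei and then deliver 1–3 pl containing Cas9 mRNA (100 ng/µl), sgRNA (50 ng/µl), donor (100 ng/µl) and CasRx mRNA (100 ng/µl). Half of each collection will also receive three POLQ guides at 50 ng/µl each, and half will receive control guides. Transiently lowering POLQ suppresses microhomology-mediated end joining, which competes with the repair we need.

The primary outcome will be fluorescent blastocysts per injected embryo, so that toxicity counts against a treatment. We will compare groups within each collection, confirm knockdown by quantitative RT-PCR and sequence both junctions.

Evidence for the stage ranking is narrow, and the size of the effect at SOX2 is unknown. Later injection will be adopted only if it outperforms zygotes injected from the same collection.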